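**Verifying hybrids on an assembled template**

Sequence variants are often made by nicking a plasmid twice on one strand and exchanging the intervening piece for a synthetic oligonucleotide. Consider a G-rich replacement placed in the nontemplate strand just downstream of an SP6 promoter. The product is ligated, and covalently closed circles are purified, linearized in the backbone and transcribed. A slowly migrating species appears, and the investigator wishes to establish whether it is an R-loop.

The choice of control depends on whether the nontemplate strand is continuous at the time of transcription. Where an R-loop begins at an open nick, the displaced DNA can fold into a flap that fails to reanneal. RNase H may then expose the template and increase S1 cleavage. In this preparation, ligation sealed the nicks and purification removed unsealed molecules. There is no free end at the insert, so the conventional procedure applies.

Divide transcribed and untranscribed DNA into two portions each. Incubate one with RNase H and the other with buffer. Then treat half of every portion with S1, at a dose that leaves untranscribed duplex essentially intact, and resolve all samples on a native gel.

An R-loop should appear only after transcription and should be sensitive to S1. Prior RNase H treatment should return it to the normal linear position and reduce S1 sensitivity to background. Loss of an S9.6 antibody supershift confirms that the hybrid is gone. Together, these outcomes can be read as ordinary R-loop removal with restoration of the duplex.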